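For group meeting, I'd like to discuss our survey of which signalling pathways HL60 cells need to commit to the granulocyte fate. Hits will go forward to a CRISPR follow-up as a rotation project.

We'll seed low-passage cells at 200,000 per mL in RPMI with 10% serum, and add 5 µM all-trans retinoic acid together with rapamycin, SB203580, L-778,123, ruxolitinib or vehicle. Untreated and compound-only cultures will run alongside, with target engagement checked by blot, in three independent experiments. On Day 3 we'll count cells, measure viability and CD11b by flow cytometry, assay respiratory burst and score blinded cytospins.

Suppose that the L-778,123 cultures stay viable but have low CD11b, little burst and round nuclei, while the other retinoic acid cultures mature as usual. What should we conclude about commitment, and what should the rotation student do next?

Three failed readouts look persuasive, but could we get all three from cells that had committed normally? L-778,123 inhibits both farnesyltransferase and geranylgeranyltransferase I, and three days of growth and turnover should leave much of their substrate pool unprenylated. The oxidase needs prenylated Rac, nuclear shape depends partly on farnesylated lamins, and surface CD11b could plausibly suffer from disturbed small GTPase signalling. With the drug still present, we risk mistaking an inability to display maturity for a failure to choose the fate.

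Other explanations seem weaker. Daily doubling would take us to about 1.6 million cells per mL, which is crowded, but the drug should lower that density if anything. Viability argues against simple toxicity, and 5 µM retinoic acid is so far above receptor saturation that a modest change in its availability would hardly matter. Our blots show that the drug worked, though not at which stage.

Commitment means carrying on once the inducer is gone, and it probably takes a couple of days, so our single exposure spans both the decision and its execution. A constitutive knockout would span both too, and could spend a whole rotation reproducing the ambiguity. Withdrawal would help, but later maturation could be hard to distinguish from release of a reversible block. Can we instead see whether the programme is running while the drug is still there? Retinoic acid acts through transcription, and measuring an mRNA requires no working oxidase, surface delivery or nuclear remodelling. Cells that never started should lack granulocytic transcripts, whereas cells that merely cannot display maturity should have them.

So we tell the group that these results do not establish a commitment defect. The student's first job is to repeat the treatment with its controls and measure a panel including ITGAM and ITGB2 by RT-qPCR on Day 3, against a verified stable reference. Duplicate retinoic acid cultures, with and without inhibitor, can be washed after one day to test recovery of CD11b and burst. Induction resembling the retinoic acid control, well above untreated and compound-only levels, would mean that the programme proceeds. Only failed induction in viable cells would send this hit to CRISPR.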